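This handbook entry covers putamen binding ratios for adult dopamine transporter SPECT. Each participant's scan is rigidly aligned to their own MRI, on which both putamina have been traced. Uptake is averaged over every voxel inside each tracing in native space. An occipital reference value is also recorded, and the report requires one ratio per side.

1. Confirm how voxels were chosen. Averaging a fixed number of hottest voxels after affine template registration inflates ratios in small heads, whose striata become oversized. That calls for scaling the count by the affine determinant raised to 0.6. Here, entire traced putamina are measured at native size, so no such scaling is needed.
2. Divide each putamen mean by occipital uptake and subtract one, as usual, to express specific binding relative to background.
3. Report both sides against normal limits obtained with the same procedure, because ratios depend on how regions are defined.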